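Dear student,

A chemist reducing a nitro group with hydrogen and palladium naturally assumes that the hydrochloric acid merely dissolves the compound. Yet a phenolic morphinan, a relative of morphine, can emerge partly chlorinated, by an unknown mechanism. Conditions chosen for one transformation can act on any other susceptible group. That brings me to your plan.

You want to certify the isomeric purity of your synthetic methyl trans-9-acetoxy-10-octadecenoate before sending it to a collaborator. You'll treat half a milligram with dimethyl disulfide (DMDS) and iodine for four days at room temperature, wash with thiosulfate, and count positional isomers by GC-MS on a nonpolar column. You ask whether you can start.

You too are trusting a reactive mixture to touch only one group, and anything else it makes will be blamed on your sample. Your double bond is the intended target, like the nitro group, and the neighbouring acetate is the vulnerable bystander. You could reject a perfectly pure batch. The chemist can switch acids, but you need a separate measurement.

Under your conditions, allylic acetates mostly exchange acetate for a methylthio group and keep a double bond. Sulfur lands at either end of the allylic unit, giving two isomers of mass 342. Expect these to make up roughly 60%, with only a quarter as tris(methylthio) compounds. The free alcohol would give mainly the normal bis(methylthio) adduct, though acid hydrolysis destroys that and again leaves mostly thioethers.

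So please amend the plan. Hydrogenate a separate portion over Adams' catalyst, and look for oxygen-position isomers through their alpha-cleavage ions. Use the DMDS fragments at m/z 243 and 185 only to confirm that the unit spans carbons 9–11.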